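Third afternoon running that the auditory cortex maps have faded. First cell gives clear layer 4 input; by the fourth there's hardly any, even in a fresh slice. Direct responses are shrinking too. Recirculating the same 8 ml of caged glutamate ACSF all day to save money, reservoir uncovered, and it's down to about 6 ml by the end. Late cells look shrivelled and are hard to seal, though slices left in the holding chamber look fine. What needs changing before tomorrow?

Your recirculating ACSF is almost certainly concentrating through evaporation. Going from 8 ml to 6 ml could take it from 300 to about 400 mOsm, which explains shrivelled cells, poor seals and fresh slices failing only on the rig.

1. Cover the reservoir, leaving a small vent, and shield it from light.
2. Humidify the carbogen through a bottle of water and bubble gently, since dry gas carries water away.
3. Replace the solution every two to three hours. Two or three smaller batches will limit cost if your loop allows, and also limit the buildup of free glutamate and photolysis products.
4. Check osmolality hourly and keep it within about 10 mOsm of the starting value. Replace evaporated volume with pure water, as ACSF would leave the excess salt behind. Marking the reservoir level helps, once you have excluded leaks.

If you still have today's solution, measure its osmolality now, as a high reading confirms the diagnosis. Otherwise, try a fresh slice in fresh solution tomorrow afternoon.

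Should maps still fade at normal osmolality, change the solution more often and check its pH. If cells look healthy but direct responses keep shrinking, compare morning and afternoon laser power at the specimen. Treat the late maps from these three days as unreliable.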